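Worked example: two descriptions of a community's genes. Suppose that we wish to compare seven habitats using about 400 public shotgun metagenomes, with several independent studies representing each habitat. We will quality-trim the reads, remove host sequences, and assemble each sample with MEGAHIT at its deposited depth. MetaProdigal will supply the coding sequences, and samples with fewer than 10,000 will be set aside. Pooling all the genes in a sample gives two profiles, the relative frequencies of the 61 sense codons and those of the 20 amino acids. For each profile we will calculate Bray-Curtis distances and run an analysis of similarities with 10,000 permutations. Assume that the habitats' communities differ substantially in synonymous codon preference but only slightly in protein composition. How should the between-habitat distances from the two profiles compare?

The codon distances should be considerably larger. An amino acid's frequency is the sum of its codons' frequencies, so opposing shifts among synonyms cancel. If one community uses GCC for 4% of its codons and GCT for 1%, and another reverses these, that contributes 0.03 to the codon distance and nothing to the amino acid distance.

Unequal sequencing depth might seem to threaten this, because shallow samples assemble mainly abundant organisms while deep ones also recover rarer genes. That can shift a sample's profiles, but both come from exactly the same genes. Bray-Curtis distance on relative frequencies is half the sum of the absolute differences, and merging categories can never increase that sum. Depth therefore cannot reverse the order. It is also unlikely to erase a substantial gap, since 10,000 genes supply roughly a million codons or more and each habitat draws on several studies.

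The expectation holds. Between-habitat distances will be at least as large for codons in every sample pair, and markedly larger on average.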